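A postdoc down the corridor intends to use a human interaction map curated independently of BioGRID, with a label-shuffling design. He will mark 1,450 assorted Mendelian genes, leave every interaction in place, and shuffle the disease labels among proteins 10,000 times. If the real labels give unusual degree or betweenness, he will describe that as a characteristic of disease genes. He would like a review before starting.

Shuffling labels freely amounts to drawing random genes. It erases the list's functional composition along with its disease status, so the test detects both together. In human interaction networks, holding function constant reduces most differences and can change the sign of one, though many remain. This largely holds beyond BioGRID, so his choice of map offers no escape.

He should add controls with the same functional profile. After dropping self-interactions and proteins above degree 500, he should annotate genes with Gene Ontology processes, excluding IEA and IPI evidence. Suitable terms cover at least 500 genes and have no child that large. Unannotated genes are left out.

Each control starts as an equally sized non-disease set. Random one-gene exchanges are accepted whenever they reduce the summed squared difference from the disease term counts, until zero or 100,000 steps. He needs 1,000 of these, checked for fit and overlap, beside 1,000 random sets.

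I recommend reporting empirical p-values at all three quartiles under both controls, and calling a feature disease-associated only when the matched comparison supports it.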